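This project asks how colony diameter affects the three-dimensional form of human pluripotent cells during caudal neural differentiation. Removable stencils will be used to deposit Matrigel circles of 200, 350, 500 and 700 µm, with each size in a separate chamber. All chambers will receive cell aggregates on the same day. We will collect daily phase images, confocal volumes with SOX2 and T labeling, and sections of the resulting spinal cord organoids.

Coverage at induction is the main variable to control. Circles of different sizes may fill at different times, and waiting for all to finish would yield mostly domes. Even a common earlier start could confuse diameter with crowding. Labeling would not expose either problem, because domes generally retain a SOX2-positive center and a T-positive margin.

Calibration will come first, since the density effect is known mainly from qualitative work on one line and has no established optimum. On 350-µm circles, we will induce at approximately 50%, 70%, 90% and complete coverage, defined as cell-covered area divided by circle area. Protrusion frequency and height on day three will determine our target.

In the main experiment, chambers will be fed the morning after seeding and imaged from that afternoon onward. Each will enter induction near the target, provided most circles are at least about half covered and retain exposed matrix. Chambers that have already filled will be replaced using a smaller inoculum. Treatment will be 10 µM SB431542 and 3 µM CHIR99021 for three days, with fresh medium each day.

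Shape will be the primary outcome. A scorer who cannot see the marker channels will classify side views as a central protrusion above a flat base, a wide doughnut, a dome spanning the colony, or flat, and will measure height. Radial patterning will be scored independently and will never substitute for shape. Results will be summarized by diameter and batch, alongside starting coverage.

We expect central protrusions at 200 and 350 µm, doughnuts at 500 and 700 µm, and radial patterning at every size. If correctly labeled domes dominate a chamber, we will repeat it with earlier induction before attributing anything to diameter.

Finally, protrusions and doughnuts from unfixed parallel chambers will be released gently without enzymes and cultured individually for six days in low-attachment wells with 20 ng/mL bFGF. Both should give polarized organoids, with a larger ventral share from doughnuts.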